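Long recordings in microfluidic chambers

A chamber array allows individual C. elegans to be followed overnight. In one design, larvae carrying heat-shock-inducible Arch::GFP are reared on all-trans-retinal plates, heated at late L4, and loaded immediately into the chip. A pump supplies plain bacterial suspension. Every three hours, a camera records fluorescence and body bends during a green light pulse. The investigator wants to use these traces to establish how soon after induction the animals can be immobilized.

Each trace reflects two processes, the production of Arch and its binding of dietary retinal. Fluorescence reports only the first. Loading the chip ends retinal feeding, and the free supply apparently becomes inadequate within about 6 hours. Because Arch needs about 12 hours to reach full effect, this design should yield brightening worms that keep bending.

The remedy is to put retinal in the perfused food from the start. Shield the reservoir from light, hold the chip at 20°C, and keep it dark between measurements. Run separate channels without retinal, and keep siblings on plates seeded with 500 µM retinal as a positive control. Expect little response at 6 hours, about half responding at 9, and most at 12.

After 24 hours, plain suspension can be substituted, since loaded Arch works for at least another day. Conversely, unsupplemented worms can be loaded at that point by about 3 hours of feeding, although this cannot recover the onset curve. These times come from limited work on plates, so confirm dose and timing in the chip.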